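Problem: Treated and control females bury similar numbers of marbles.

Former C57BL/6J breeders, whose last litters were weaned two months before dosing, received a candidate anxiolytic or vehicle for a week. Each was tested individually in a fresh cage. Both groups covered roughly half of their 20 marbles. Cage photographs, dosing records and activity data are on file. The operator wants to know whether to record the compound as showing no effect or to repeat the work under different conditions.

Likely explanation: The compound has little effect at this dose, or its effect is too small for the sample to resolve.

A null result in mothers can be misleading when they are lactating and have their pups in the test cage. Such dams bury almost nothing, so even an effective drug cannot lower the count, and the test has to be run with the litter removed. Here the last litters were weaned two months before dosing. The females are no longer nursing, and the controls bury enough for a decrease to show. Handle this as an ordinary null result.

1. Check the records for correct doses, fresh solutions and a constant interval between the last dose and testing.
2. Confirm that both groups had the same conditions, such as 5 cm of sawdust, 30 minutes of acclimation and 20 minutes with the marbles.
3. Have someone unaware of treatment score the photographs, counting marbles that are at least two-thirds covered.
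4. Compare activity between the groups to see whether the compound altered general movement.
5. Calculate the difference in mean count and its 95% confidence interval.
6. Compare that interval with the smallest reduction that would matter. If the interval excludes a reduction that large, accept that this regimen has no useful effect on burying. Otherwise, call the result inconclusive.
7. If a repeat is needed, use about 16 × (SD / difference of interest)² mice per group for 80% power, taking the SD from the present counts. Keep the same test conditions.

Record the outcome as no detected reduction in nonlactating former breeders at the dose used. Do not extend it to nursing dams, whose drug sensitivity may differ. Nothing in these data calls for redesigning the assay.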